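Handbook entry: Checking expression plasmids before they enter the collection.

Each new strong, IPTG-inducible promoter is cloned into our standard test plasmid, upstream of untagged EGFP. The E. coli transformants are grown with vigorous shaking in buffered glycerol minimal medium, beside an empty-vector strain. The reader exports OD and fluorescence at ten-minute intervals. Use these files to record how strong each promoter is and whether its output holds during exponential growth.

The usual approach is to read promoter output from fluorescence/OD, and its weakness is that the ratio also reflects what happens to the reporter. This matters with strongly expressed EcFbFP or PpFbFP in minimal medium, especially glycerol, where degradation and perhaps a lack of flavin can mimic promoter shutdown. Our plasmid carries EGFP, a stable protein that uses no flavin and matures normally in aerated cultures. That concern does not apply, so follow the standard analysis without a second reporter.

1. Subtract the medium blank from both channels, because the medium contributes to the raw readings.

2. Calculate c by subtracting the empty-vector strain's fluorescence/OD from the sample's. Cells have some fluorescence of their own, which would inflate low values.

3. Choose the interval in which ln(OD) rises linearly for each culture. A constant ratio is expected only during balanced growth, so leave out lag phase and the approach to stationary phase.

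4. Fit that line to obtain the growth rate μ, and compare it with the empty-vector rate. This reveals burden. It also matters for ranking, since slower cells accumulate more protein at the same synthesis rate.

5. Fit ln(c) against time over the same interval to obtain s. A value near zero means steady state. A positive value soon after induction is expected while EGFP accumulates. A value near −μ means that net production has ceased, and a steeper fall means that something beyond dilution is removing signal.

6. Calculate c(μ + s) and use it to rank the promoters. This is the most important number, because it gives net fluorescence production per biomass after allowing for both growth and accumulation.

7. Enter the mean and spread from independent cultures, with the medium and IPTG concentration, since output depends on both. Record a reproducible drop in production as reduced expression from that promoter.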